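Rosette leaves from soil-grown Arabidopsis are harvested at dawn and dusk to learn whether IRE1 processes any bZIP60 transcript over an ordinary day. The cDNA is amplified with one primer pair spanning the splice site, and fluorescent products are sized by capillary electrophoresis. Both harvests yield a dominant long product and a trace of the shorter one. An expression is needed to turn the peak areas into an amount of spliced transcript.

Let p be the truly spliced fraction. During PCR, the unspliced remainder yields a small proportion b of spliced-size product, probably through its double hairpin. With linear molar signals S and U, the observed fraction is therefore

f = S / (S + U) = p + b(1 − p).

Even when p is zero, f equals b, reproducibly. Reading f directly can thus invent splicing, while water blanks stay clean.

Genomic DNA has p = 0, so it measures b. Amplify replicates alongside the leaves, matching unspliced input, reagents, cycling and run. Rearranging gives

percent spliced = 100 × (f − b) / (1 − b).

If dilutions show that U saturates, the denominator of f is too small and this expression fails. The short product still consists of true signal plus background, so calibrate it against serially diluted spliced RNA processed identically:

copies per microgram = N × D / m − B.

Here N is interpolated copies, D is cDNA dilution, m is micrograms of RNA and B is genomic background on that scale. Because background varies, claim splicing only when the uncorrected signal exceeds its mean by, for example, three standard deviations.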